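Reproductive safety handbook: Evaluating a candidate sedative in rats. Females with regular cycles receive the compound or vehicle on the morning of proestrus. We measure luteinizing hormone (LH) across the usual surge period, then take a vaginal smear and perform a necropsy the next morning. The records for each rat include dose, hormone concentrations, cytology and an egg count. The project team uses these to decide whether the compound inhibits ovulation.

Never enter a zero from the ampullae alone. A treatment that advances ovulation can leave LH flat during sampling and eggs further down the oviduct at necropsy. Support for this comes from limited work in stressed mice, so establish whether it occurs in your rats.

1. Remove both oviducts intact, with ovaries and short uterine stumps, to avoid losing eggs. Start at about 16 to 17 hours after the expected LH peak.
2. Verify that concurrent vehicle controls have distended ampullae containing eggs in cumulus. This shows that the collection time suits your colony.
3. Working in buffered saline under a stereomicroscope, puncture each distended ampulla and count its contents, since recently released eggs gather there.
4. **If an ampulla is flat or empty, open the whole oviduct with fine needles and record where every egg lies.** This step matters most, because it separates eggs that have moved on from eggs that are absent. Flag tears or missing segments, which make a zero unreliable.
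5. Assign a class, so that altered timing is not reported as inhibition. Ampullary eggs indicate roughly normal timing, and lower eggs suggest early ovulation. Two fully examined, empty oviducts mean none was detected by necropsy, although it might have occurred later.
6. Score LH independently. A workable surge threshold is the mean of proestrous morning values plus three standard deviations, calculated with your own assay.
7. Cross-tabulate surge status and ovulation class for each dose, because they can disagree. Do not break ties with an estrous smear, which reflects estradiol exposure and can occur without ovulation.
8. Save the ovaries, since fresh corpora lutea provide another check. If only ampullae were opened, report disruption of normally timed ovulation and leave its nature unresolved.
9. Follow up lower eggs with earlier necropsies in another cohort, because position proves neither timing nor an early surge. To seek the trigger, sample LH from dosing, initially every 15 minutes because it clears quickly, and bleed controls equally. A GnRH antagonist can test gonadotropin dependence only if accompanying rats given the sedative without antagonist ovulate early.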